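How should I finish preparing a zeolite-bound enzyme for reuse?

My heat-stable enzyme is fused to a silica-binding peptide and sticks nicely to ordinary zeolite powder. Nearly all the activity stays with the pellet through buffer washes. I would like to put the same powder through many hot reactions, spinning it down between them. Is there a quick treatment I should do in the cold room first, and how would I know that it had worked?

Most people would reach for about 0.5% glutaraldehyde to spare the enzyme, but in a short, cold incubation that can leave something like half of it able to come off. The peptide attaches reversibly, and ordinary zeolite has no amines for the reagent to react with. You need enough protein-to-protein links to form a net, which makes too little crosslinking the bigger danger. If you get only one attempt, use 10%.

1. Load roughly 20 µg of enzyme on 5 mg of powder and rinse with 50 mM phosphate at pH 6. Set aside some loaded powder as an uncrosslinked control.
2. Suspend the 5 mg pellet in 40 µL of 25% glutaraldehyde plus 60 µL of buffer, working in a fume hood. This gives a final content of 10%.
3. Keep it rotating at 4 °C for an hour and a half, and follow with three 500 µL buffer washes.
4. Put a portion through three five-minute incubations in 1 M betaine, pH 6, at room temperature. Do likewise with the control, which ought to give up its enzyme. Your present washes cannot serve as this test, because the tag resists them unaided.
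5. Measure activity in the starting sample, the eluates and the remaining powder. If it turns up in the eluates, crosslink more. If eluates and powder together fall short of the start, suspect inactivation or slow diffusion.
6. Run repeated hot cycles on your actual substrate. Include the control, since some enzymes do better uncrosslinked for a good many cycles.

The powder will probably gather into clumps tens of micrometres across, which pellet easily but may impede the substrate.

Support for 10% is limited to a few thermostable glycosidases. With spare enzyme, try several levels between 0.5% and 10%, and take the weakest that stops elution while keeping activity. Work the dose out again for a delicate enzyme, an aminated carrier, or a longer, warmer or more alkaline incubation.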